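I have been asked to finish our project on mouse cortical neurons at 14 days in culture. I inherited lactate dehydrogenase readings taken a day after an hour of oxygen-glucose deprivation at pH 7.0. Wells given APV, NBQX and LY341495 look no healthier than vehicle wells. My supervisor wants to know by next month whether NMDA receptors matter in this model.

Above all, I need to repeat the comparison with the acid-sensing channel ASIC1a inhibited. I will run vehicle, 50 µM D-AP5 and the full cocktail, each with and without 100 ng/mL psalmotoxin-1. If D-AP5 protects only alongside the inhibitor, ASIC injury was probably hiding an NMDA receptor contribution.

I also need to see the old bottle, since "APV" could mean the racemate. L-AP5 boosts ASIC1a directly around pH 7.0, just as glutamate, aspartate, NMDA and AMPA do. My cocktail will contain pure D-AP5, plus 10 µM each of NBQX and LY341495.

Could I simply change bottles and skip the extra wells? No, because even that cocktail can push glutamate up severalfold during deprivation and kill more neurons through ASIC1a. I will save medium for a glutamate assay and match the finished solutions within 0.02 pH units.

The evidence here is narrow, and L-AP5 cancelling protection remains an inference. If the old stock was racemic, I will test its isomers separately. For now, I can report only that the treatment failed to protect.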